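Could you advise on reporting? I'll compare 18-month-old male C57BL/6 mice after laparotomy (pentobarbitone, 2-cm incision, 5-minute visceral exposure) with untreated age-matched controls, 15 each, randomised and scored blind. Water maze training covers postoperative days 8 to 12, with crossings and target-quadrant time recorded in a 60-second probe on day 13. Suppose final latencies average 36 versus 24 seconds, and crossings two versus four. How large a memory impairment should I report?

Latency and crossings depend on movement as well as memory, so the first question is whether operated mice simply swim more slowly. Age is matched, but a lingering effect of the wound would not cancel against untreated controls. For identical routes to take 36 seconds instead of 24, operated mice would have to swim a third more slowly, and halving crossings by speed alone would require roughly half the speed. Testing begins eight days after a brief laparotomy, and these figures come from days 12 and 13, when the wound should be largely healed and acute pain over. Slowing on that scale is unlikely, even at 18 months. Target-quadrant time, which depends little on speed, provides a check, as do speed and path length if the swims are tracked.

The groups also differ in anaesthesia and perioperative handling. Pentobarbitone will have cleared long before training, so residual sedation cannot plausibly explain the gap. Any lasting consequence of the anaesthetic episode is nevertheless included in the comparison. This affects the name given to the exposure, which should be laparotomy under anaesthesia, without changing the size of the measured difference.

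The result can be reported at its observed size, as impaired spatial learning and memory after anaesthesia and surgery. Final escape latency was 12 seconds longer, a 50% increase, and probe crossings were two fewer, a 50% reduction. Each difference should carry its confidence interval, with target-quadrant time alongside. Latency describes acquisition and the probe describes retention, so the two should be stated separately and not merged into a claim that half of memory was lost. No discount for motor impairment is warranted on the facts given.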